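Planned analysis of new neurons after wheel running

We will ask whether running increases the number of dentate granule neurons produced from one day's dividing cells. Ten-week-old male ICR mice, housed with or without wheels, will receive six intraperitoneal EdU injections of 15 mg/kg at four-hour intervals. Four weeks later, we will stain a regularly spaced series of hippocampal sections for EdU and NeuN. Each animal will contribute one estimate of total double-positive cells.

A hasty report would present the final count as the number of cells born that day, although it also reflects later divisions and cell death. We will report it as labeled neurons surviving at four weeks.

The injection schedule can stand. Frequent EdU dosing threatens an entire cohort when it is given to pregnant females whose pups must be delivered and reared. At some embryonic stages, stillbirth and abandonment then force wider spacing, whatever the cost in coverage. Our animals are adult males, so that constraint is absent, and we will keep four-hour intervals to catch as many S phases as practical.

Both groups will be injected at the same clock times and handled identically. A blinded observer will count double-positive cells, and we will multiply each count by the inverse of the sampling fraction. We will report the difference between group means with a 95% confidence interval, treating the independently housed mouse or shared cage as the unit. Routine weight and health checks will continue, since EdU can be toxic in adult tissue too.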